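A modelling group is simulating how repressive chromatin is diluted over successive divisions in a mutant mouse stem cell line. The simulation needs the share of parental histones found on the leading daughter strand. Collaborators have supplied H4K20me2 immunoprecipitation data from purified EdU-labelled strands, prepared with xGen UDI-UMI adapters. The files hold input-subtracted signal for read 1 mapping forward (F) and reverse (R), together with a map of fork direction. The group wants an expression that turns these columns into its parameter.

Read 1 in SCAR-seq libraries carrying xGen UDI-UMI adapters is reported to represent the complement of the captured nascent strand. Write the true occupancies of the new forward and reverse strands as A and B. Provided no software has exchanged the columns, R measures A and F measures B. The partition score is therefore

P = (A − B)/(A + B) = **(R − F)/(R + F)**.

DNA grows from 5′ to 3′, so a rightward fork makes the new forward strand continuously. Where essentially all forks move right, the leading share is

q = A/(A + B) = (1 + P)/2.

Where they move left, q = (1 − P)/2. Mixed fork directions pull these estimates towards one half, and q describes only relative occupancy.

Assuming generic adapter geometry would replace P with −P and q with 1 − q. The simulation would then dilute chromatin on the wrong daughter.

The starting premise traces to the manufacturer and lacks a direct adapter comparison. Test it with MCM2-2A H4K20me2 handled identically, for which q must exceed one half.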